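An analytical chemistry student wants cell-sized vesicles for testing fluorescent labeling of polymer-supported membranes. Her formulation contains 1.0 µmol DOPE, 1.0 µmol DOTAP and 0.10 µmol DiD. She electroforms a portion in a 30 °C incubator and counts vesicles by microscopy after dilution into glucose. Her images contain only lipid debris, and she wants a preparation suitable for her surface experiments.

The DiD makes up almost 5 mol% of this DOPE-rich mixture, enough for a carbocyanine to alter how the lipids assemble.

**1. Why does an incubator that keeps the lipids fluid still fail?**

Swelling also needs layers that come apart. This dye loading favors nonlamellar junctions at room temperature and above, which probably tie the film together. Plasma treatment and stronger fields alone do not overcome the problem.

**2. What should she do instead?**

She should electroform at 3 ± 1 °C, where such mixtures are lamellar. The film should swell for three hours on nitrogen-plasma-cleaned ITO in 150 mM sucrose, with the amplitude adjusted upward from the DOPC setting. She should then transfer it into osmotically matched glucose over avidin-coated glass and count sedimented vesicles after 30 minutes at 20 °C.

**3. How can she check this empirical remedy?**

She can compare preparations differing only in swelling temperature. An isotropic phosphorus-31 NMR peak near 0 ppm would warn of nonlamellar material, although cryo-electron microscopy can reveal junctions that the spectrum misses.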